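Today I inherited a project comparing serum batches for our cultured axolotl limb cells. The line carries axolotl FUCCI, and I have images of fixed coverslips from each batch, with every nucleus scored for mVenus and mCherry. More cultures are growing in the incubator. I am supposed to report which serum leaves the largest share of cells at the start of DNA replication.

I must first keep fresh coverslips in EdU until fixation, for longer than G2 plus M but not until labeled daughters reach G1/S. This reporter shows both colors at G1/S and again from late G2 through mitosis, so my existing images pool two stages. Cells nearing division will have copied DNA during that exposure, whereas cells entering S will not. I will count EdU-negative double-positives as G1/S and EdU-positive ones as G2/M. Not every lab sees this pattern, so I will film complete cycles to confirm it and guide my timing.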